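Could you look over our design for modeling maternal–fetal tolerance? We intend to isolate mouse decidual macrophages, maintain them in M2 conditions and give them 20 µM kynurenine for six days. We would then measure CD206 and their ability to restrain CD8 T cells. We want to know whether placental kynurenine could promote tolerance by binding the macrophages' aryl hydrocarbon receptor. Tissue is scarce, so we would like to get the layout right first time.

Kynurenine's effect on GM-CSF-grown mouse M2 marrow macrophages requires conversion through kynurenine 3-monooxygenase (KMO) and kynureninase, and largely appears at days 9–10. If decidual cells are similar, day 6 would miss it. Split each preparation among vehicle, kynurenine and its product quinolinate at 20 µM, with and without the KMO inhibitor UPF648. Read CD206, suppression and viability on days 6 and 10, verifying that inhibition lowers medium quinolinate. If kynurenine fails under inhibition while quinolinate still works, conversion is required. Reserve cells for day 10, and postpone receptor experiments until then.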